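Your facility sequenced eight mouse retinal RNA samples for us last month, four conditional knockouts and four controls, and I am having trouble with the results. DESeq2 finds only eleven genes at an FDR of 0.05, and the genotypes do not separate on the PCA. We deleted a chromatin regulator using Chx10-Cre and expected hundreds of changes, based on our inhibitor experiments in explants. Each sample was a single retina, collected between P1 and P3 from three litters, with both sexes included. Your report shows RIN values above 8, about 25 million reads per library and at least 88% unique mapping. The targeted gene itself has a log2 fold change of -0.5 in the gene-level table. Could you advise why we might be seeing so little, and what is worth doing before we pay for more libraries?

The likeliest explanation is incomplete deletion, compounded by the spread in age. Your sequencing metrics are good, so more depth is unlikely to help. I would check the following before ordering libraries:

- Chx10-Cre is often mosaic, and wild-type cells dilute the signal. Compare reads over the floxed exons with the rest of the gene in each sample. The -0.5 means only about a 30% reduction, but could hide efficient deletion if the shortened transcript is stable. Confirm by staining mutant sections for the protein.
- Retinal expression changes quickly between P1 and P3. Colour the PCA by age, litter and sex, then add litter to the DESeq2 design if genotypes are represented within litters. Eight samples won't support many covariates.
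- One mislabelled animal could erase much of the result. Check the exon counts, Cre reads, Xist and Ddx3y against your records.

Also run a ranked enrichment test using your inhibitor-responsive genes, since a coordinated shift would suggest a real but diluted effect.

If you repeat, collect five or six sex-balanced littermates per genotype at one age, and screen the fellow eye for deletion. If mosaicism is substantial, sort Cre reporter-positive cells or switch to Rx-Cre or Six3-Cre. Map deletion on oriented wholemounts before committing to either driver, as they can be uneven too (Rx-Cre may delete fully only in nasal retina). If deletion is efficient, the effect may truly be small at this age, because inhibitors often also hit paralogues that compensate in a knockout.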